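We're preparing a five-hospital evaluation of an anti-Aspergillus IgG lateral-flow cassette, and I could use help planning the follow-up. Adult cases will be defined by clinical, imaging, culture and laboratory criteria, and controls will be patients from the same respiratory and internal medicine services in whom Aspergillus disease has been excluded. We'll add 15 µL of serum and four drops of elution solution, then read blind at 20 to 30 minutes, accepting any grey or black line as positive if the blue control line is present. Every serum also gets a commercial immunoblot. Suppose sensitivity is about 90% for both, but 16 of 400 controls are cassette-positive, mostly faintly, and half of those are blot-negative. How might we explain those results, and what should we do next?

Sixteen positives among 400 controls gives 96% specificity, with a 95% confidence interval of roughly 94 to 98%.

The eight that are also blot-positive most likely contain real anti-Aspergillus antibody. Exposure is universal, and colonization or past infection can leave IgG without current disease. The eight blot-negative sera could contain antibody near the detection limit, recognize antigens presented differently in the two formats, or reflect generous reading of a grey line.

Could rheumatoid factor, anti-nuclear antibodies or antibodies to other lung infections be responsible? They might account for some, but even if they caused all eight discordant results, that would be only 2% of controls. Your controls also come from the services where the test will be used, so such interference is already counted in the 96%. It could explain individual lines without undermining the estimate.

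For follow-up, repeat the 16 on a second cassette lot with two blinded readers, grade line intensity and measure quantitative Aspergillus IgG. Review those patients' cultures, imaging and subsequent course, keeping their original classification in the primary analysis. Also count how many true cases have faint lines before considering a stricter threshold, and compare the two tests' specificities across all 400 controls.

I would report about 90% sensitivity and 96% specificity, with the false positives most plausibly reflecting background antibody and borderline reactivity. Keep the reading rule, and confirm faint positives with a second assay alongside the clinical findings.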